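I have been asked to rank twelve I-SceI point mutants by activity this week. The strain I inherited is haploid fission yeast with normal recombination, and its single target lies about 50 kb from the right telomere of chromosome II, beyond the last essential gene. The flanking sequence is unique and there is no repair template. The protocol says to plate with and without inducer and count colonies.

With nothing essential beyond this target, even my best mutant could leave nearly everything alive. Cells can drop the tip, degrade roughly 20 kb inward to a repeat, and recombine to gain a new end. Unique flanks won't prevent that.

I'll move the target to lys1, with essential genes on both sides, and avoid flanking direct repeats. For each mutant I'll divide induced by uninduced colony counts, then normalize to a no-site strain. Once early qPCR across the target confirms that killing follows cutting, lowest survival ranks first.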